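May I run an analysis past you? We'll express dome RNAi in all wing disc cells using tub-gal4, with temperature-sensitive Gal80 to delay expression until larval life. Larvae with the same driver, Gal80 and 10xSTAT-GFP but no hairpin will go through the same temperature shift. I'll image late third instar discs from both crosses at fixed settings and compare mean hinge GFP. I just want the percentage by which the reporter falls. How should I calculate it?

Your direct comparison is the right one. Trouble with baselines arises when dome or stat92E is knocked down in the anterior and the posterior of that same disc is taken as normal. The knockdown raises expression of the ligand Unpaired, and the untargeted cells answer with extra signalling. Your hairpin is expressed throughout the disc, and your reference comes from different animals, so no untargeted neighbour enters the calculation.

Outline the hinge by the same anatomical landmarks in both genotypes, and use the same projection method for every stack. Subtract background and record one mean intensity per disc. If you take both discs from a larva, average them so that the animal is the replicate.

Then calculate:

Percentage fall = 100 × (1 − mean knockdown intensity / mean control intensity).

Plot the individual values, and give a confidence interval that includes the variation in both groups. Go ahead with the two crosses as planned, and report the result as the fall in hinge reporter signal after disc-wide dome knockdown.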